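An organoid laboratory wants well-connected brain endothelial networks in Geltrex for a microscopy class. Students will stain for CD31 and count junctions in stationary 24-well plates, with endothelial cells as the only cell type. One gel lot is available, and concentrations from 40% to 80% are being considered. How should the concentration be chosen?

A plate screen is the obvious method, but simplified tests can hide effects that need an extra challenge or cue. Splicing inhibitors, for example, suppress cellular stress granules, yet unstressed cells have almost none to lose. In shaken organoid cultures, the screen similarly misses that 60% droplets break easily, and that 80% works by delivering cells to the tissue as it degrades.

That error requires something in the final use that the screen lacks. The class has neither organoids nor shaking, so the screen reproduces its conditions. The 80% starting point for shaken carrier droplets doesn't apply. Plate equal cell numbers across the dilutions, count junctions and take the best, which is likely to be about 40%.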